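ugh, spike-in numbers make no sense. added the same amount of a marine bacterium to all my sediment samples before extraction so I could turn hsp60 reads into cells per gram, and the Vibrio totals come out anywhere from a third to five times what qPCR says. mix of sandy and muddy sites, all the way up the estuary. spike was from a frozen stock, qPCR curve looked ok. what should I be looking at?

My best bet is that extraction recovery and inhibition differ between sand and mud. The spike corrects for much of that, while ordinary qPCR doesn't, and a good curve on clean standards won't reveal either. A wrong stock count would shift everything by the same factor, so it can't explain the fifteenfold spread.

First plot the log ratio of the two estimates against sediment type, spike read count, salinity and extraction batch. Then work through these:

1. If sequencing runs high mainly in mud, qPCR is probably undercounting. Rerun six to eight extracts, including both extremes, neat and at 1:10. A shift well under 3.3 cycles means inhibition, so dilute or clean them up. Also measure the spike by qPCR and correct for its recovery, since clay binds DNA.

2. If the worst samples have few spike reads, the denominator is noisy. Distrust anything under about 100 reads, and check for equally sparse Vibrio reads. Sequence those deeper, and aim for a spike at 1 to 5% of reads next time.

3. If the ratio follows batch or processing order, suspect the frozen stock. Cells settle, clump and lyse on thawing, and released DNA sticks to mud. Use well-mixed, single-use aliquots counted by microscopy or flow cytometry, as CFU misses dead cells that still carry DNA.

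4. If sequencing runs low toward the sea, native relatives may be counted as spike. Count only its exact sequence variant and check unspiked sediment.

5. If the ratio follows the dominant Vibrio species, the two primer sets may differ in coverage. Check for mismatches and compare only the taxa both detect. Reads per cell also vary. Vibrio-targeted hsp60 can overcount V. vulnificus and V. cholerae, possibly through primer affinity and their second gene copy, which could raise totals at brackish sites. To check with your primers, sequence a mix of counted cells of your main species plus the spike, and correct each by its reads per cell relative to the spike.

Check the units too. Both estimates need the same wet or dry weight basis, and a 16S qPCR needs dividing by roughly ten copies per Vibrio genome.

If they still disagree, use recovery-corrected qPCR or digital PCR for totals and multiply by each species' share of the Vibrio hsp60 reads, after correcting those shares with the counted mix.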